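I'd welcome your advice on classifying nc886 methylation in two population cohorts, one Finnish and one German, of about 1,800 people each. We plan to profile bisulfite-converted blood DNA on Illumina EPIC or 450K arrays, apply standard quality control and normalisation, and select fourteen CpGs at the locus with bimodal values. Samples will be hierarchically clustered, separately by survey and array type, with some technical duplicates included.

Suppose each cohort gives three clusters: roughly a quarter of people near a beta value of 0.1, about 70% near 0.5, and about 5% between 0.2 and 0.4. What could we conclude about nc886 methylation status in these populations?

Let's translate beta values into alleles. Near 0.1 we have essentially no methylation, allowing for array background. Near 0.5 we have what one methylated allele per cell would give, consistent with maternal imprinting at nc886. Values between them suggest a mixture of those cell states.

Could the array manufacture that middle group? It would have to shift fourteen CpGs together by roughly 0.1–0.2 in selected people, whereas ordinary technical noise is a few hundredths. Poor bisulfite conversion or sample mixing could shift them together, but quality control should catch most such samples, and similar failures in 5% of both cohorts are unlikely. Clustering separately also prevents platform offsets from creating a class, and our duplicates provide a direct check.

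Could clustering divide a continuum? That could move some borderline people, but wouldn't erase the intermediate values.

We can conclude that both populations show a similar pattern consistent with polymorphic imprinting: about 25% are non-methylated, 70% are hemi-methylated, and 5%, roughly 90 people per cohort, have real intermediate methylation, probably from mosaicism. That describes their blood, and the arrays themselves don't establish which parental allele is methylated.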